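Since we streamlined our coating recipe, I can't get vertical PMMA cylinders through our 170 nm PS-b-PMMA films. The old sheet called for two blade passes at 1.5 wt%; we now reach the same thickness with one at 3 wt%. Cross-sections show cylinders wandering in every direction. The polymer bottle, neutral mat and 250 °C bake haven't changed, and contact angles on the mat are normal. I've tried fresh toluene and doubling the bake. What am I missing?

My best bet is the loss of the second pass, so go back to two at 1.5 wt%. Blade coating can leave the first coat largely intact, even from the same solvent. On heating, each thin layer apparently forms vertical cylinders before the boundary heals, and the two sets then register and fuse. In a single 170 nm coat, the mat has little hold on the film's interior, so randomly oriented grains that form there can survive even a doubled bake.

To confirm, coat both recipes on the same day, anneal them together and compare cross-sections, keeping an unbaked piece of each for AFM. Measure thickness after each pass. If the coats aren't roughly additive, the first is dissolving, so adjust speed, concentration or solvent.

If only the old recipe works but you need a single pass, try the first two fixes. If both recipes fail, go to the third.

1. The film may be ordering randomly as it dries. Try faster drying with gentle nitrogen flow or a 35 to 40 °C stage, plus one slower sample under a cover, since the best rate is hard to predict. Recheck thickness each time.
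2. The second wetting may also have acted as a brief solvent anneal. Try a few minutes in toluene vapor before baking, and keep the delay before the bake constant.
3. The actual bake conditions may have drifted. Check the surface temperature and nitrogen or vacuum, then compare 230 and 250 °C, since temperature and oxidation both affect orientation.

Record how long the interference colors take to stop changing, which gives you a drying time to reproduce. If a day's tuning fails, stay with two passes.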